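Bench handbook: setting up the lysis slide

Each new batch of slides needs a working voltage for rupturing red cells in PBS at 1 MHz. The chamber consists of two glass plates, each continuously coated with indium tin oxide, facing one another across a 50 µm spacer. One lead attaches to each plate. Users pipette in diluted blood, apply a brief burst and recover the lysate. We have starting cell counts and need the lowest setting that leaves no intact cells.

A lysis threshold reflects the field where the cells actually sit. Over interdigitated electrodes in saline, negative dielectrophoresis parks resting cells at weak-field centres, making tests under flow necessary. These facing plates give a uniform field without such shelters, so test at rest.

1. Load fresh sample for each voltage, so damage does not carry over.
2. Apply the normal burst, because duration affects lysis.
3. Monitor temperature and reject runs nearing 50 °C, since heat also damages cells.
4. Count survivors and adopt the lowest voltage that repeatedly leaves none, to limit heating.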